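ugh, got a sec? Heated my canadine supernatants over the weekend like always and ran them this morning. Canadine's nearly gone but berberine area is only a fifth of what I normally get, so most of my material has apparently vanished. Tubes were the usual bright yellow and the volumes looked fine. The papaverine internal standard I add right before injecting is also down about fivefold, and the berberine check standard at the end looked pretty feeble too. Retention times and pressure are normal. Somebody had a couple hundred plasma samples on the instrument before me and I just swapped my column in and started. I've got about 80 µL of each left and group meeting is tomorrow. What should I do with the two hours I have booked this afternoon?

Spend the time restoring the instrument's sensitivity, because your berberine is almost certainly still there. Papaverine went in after heating and fell by the same factor, and the check standard is weak too. Assuming this is LC-MS, my bet is a source fouled by all that plasma.

Before your slot, calculate this morning's berberine to papaverine ratios. If they match your usual values, you already have a result for tomorrow. Keep the samples cold and dark, and troubleshoot with standards only.

- Use the first 15 minutes to confirm that your own tune and source settings are loaded, check the spray, and inject a fresh standard as a baseline. If you have a UV trace, normal UV areas with weak MS peaks point to the source, while both being low points to the injector.
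- Allow about 45 minutes to put the source in standby, let it cool, clean the spray shield or cone with 50:50 LC-MS grade methanol and water, and reheat. Get the instrument's owner to help if you haven't done it before, and leave anything requiring venting to them.
- If the injector looks guilty instead, use that time to check the injection volume and needle depth, purge the syringe, and flush the needle and seat.
- Reinject the standard. If it has recovered, run a blank, a few calibrants and your key samples, then finish with another standard. Put 25 µL of each sample in a low volume insert so you keep a reserve.

If the signal is still low but steady, and the peaks are well above noise, run fresh calibrants with papaverine and quantify by ratio anyway. Any free HPLC with UV detection at about 345 nm would also do.

For group meeting, show the normalized values and mention that sensitivity was down about fivefold for standards and samples alike. There is no reason to repeat the weekend's heating.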